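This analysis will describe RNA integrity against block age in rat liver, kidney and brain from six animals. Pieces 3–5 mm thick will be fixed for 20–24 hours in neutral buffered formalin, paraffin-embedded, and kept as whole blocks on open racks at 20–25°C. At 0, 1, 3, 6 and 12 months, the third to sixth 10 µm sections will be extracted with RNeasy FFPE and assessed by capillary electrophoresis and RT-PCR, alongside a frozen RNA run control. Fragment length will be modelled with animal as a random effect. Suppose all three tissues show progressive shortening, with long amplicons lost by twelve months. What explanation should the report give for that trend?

I am imagining that the report blames block age and turns out to be wrong. The frozen RNA would have looked fine throughout, because it checks electrophoresis and RT-PCR but never experiences storage in wax or extraction. So I need to look at those two steps.

My first thought is that air and light could damage the exposed face, making a surface effect look like ageing of the whole block. Discarding two sections means sampling roughly 20–60 µm deep. To mislead me, a damaged layer would have to extend through most of that depth while the interior stayed largely intact. Room light carries little of the ultraviolet that RNA absorbs, and the most exposed material is discarded. Oxygen can permeate wax, but over months it should reach well beyond these sections, so any oxidation would be part of ordinary block storage. Hydrolysis, meanwhile, needs neither air nor light. I doubt that a surface artefact dominates.

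I also wonder whether older tissue simply releases its RNA less well, or retains more formaldehyde adducts that stop reverse transcriptase. Adducts could contribute to losing long amplicons, but would not themselves shorten the electrophoretic profile. Extraction would have to become progressively more selective against long molecules in all three tissues to mimic the whole trend, which seems less likely than real strand breakage. The initial fixation damage is already present at month zero.

I would therefore report progressive chemical fragmentation of RNA during room-temperature storage of the fixed, embedded tissue. The likely mechanism is slow backbone hydrolysis supported by residual water, with possible contributions from oxidation and continuing formaldehyde chemistry, although this design does not separate them. Long amplicons disappear first because a longer target is more likely to contain a break. I would state that the rate applies to whole blocks stored openly at 20–25°C.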